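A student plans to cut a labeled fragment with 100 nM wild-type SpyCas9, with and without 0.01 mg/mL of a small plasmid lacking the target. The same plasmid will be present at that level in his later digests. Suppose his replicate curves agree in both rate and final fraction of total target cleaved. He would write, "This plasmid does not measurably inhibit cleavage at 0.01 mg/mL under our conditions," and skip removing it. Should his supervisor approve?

A hasty finding of no inhibition goes wrong when it rests on rates alone or is stretched to cover a different DNA. At around 0.6 mg/mL, for example, sheared salmon DNA can sharply lower the wild-type plateau while leaving the fast rate close to that seen with plasmid. Anyone exchanging those competitors needs to compare them directly.

The student's proposal has neither weakness. He will measure yield against total target, so a lowered plateau would be visible. His sentence names one plasmid at one concentration, and those are exactly what his later digests will contain. Agreement would also be unsurprising, since wild-type Cas9 tolerates this small amount of plasmid. SpG and SpRY are slowed even at such doses, but he is using neither.

Adding a genomic DNA arm or a dilution series would address a question he has no need to ask. If rate and yield agree as supposed, the supervisor should approve the sentence as written and let him leave the plasmid in his digests.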